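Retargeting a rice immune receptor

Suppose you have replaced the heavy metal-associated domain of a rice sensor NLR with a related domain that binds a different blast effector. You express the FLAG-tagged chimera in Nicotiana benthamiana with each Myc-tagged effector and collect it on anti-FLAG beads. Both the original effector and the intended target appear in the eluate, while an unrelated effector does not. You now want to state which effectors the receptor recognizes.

Recognition is judged by activation. The beads capture a whole receptor, and the parts you left unchanged may hold the original effector, directly or through other proteins. An unrelated effector tests only general stickiness.

From your first experiment, include a receptor with the integrated domain removed and its flanks joined. Balance effector levels on pilot input blots, then immunoprecipitate the wild-type, chimeric and deleted receptors with each effector. Add a stable control protein known not to bind in vitro. Measure binding to the purified replacement domain by calorimetry or analytical gel filtration. Separately, score cell death with the helper NLR, alongside no-effector and no-helper controls.

If the original effector comes down with the deleted receptor, fails to bind the replacement domain and leaves the chimera inactive, its band reflects unproductive association elsewhere. If the intended target binds and triggers death, the switch has worked despite the two bands. Such residual association is documented only qualitatively, in very few receptors, so let your own deletion construct establish whether it applies.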